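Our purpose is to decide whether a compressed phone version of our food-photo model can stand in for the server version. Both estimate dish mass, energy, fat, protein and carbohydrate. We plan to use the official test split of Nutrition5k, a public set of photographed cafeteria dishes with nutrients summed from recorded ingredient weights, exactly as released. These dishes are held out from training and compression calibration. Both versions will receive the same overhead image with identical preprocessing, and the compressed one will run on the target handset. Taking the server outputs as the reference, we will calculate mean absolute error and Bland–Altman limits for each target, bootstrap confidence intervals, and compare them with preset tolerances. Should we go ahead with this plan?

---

The question is whether the phone reproduces the server, so the server outputs are the appropriate reference. Nutrition5k's nutrient values could contain errors from ingredient records or composition tables, but those values never enter this calculation. Each difference is one model's output minus the other's for the same photograph. Likewise, oil or sugar hidden from an overhead camera is hidden from both versions. That limits their accuracy without invalidating a test of their agreement.

Could the images give the compressed model an unfair advantage? They could if its numerical ranges had been tuned on them, because clipping on unfamiliar inputs would then be underrepresented. These dishes are excluded from both training and compression calibration, which closes that route. Using the released split also prevents anyone from selecting dishes on which the versions happen to agree.

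Next, the images pass through preprocessing and inference. Different resizing or normalization could create discrepancies unrelated to compression, while a desktop simulation could conceal rounding behavior specific to the phone. Here preprocessing is identical and the compressed model runs on the target handset, so the measured differences belong to the implementation that would actually be used.

Finally, the paired outputs are reduced to summaries, where disagreement might disappear. Positive and negative differences can cancel in a mean, but they cannot cancel in mean absolute error. A small average could conceal wide scatter, but the Bland–Altman limits describe that scatter, and the accompanying plot shows whether it grows with portion size. Treating each target separately keeps good agreement on mass from masking poor agreement on fat. Confidence intervals show whether a pass is comfortable or marginal, and preset tolerances stop the standard from drifting toward the result.

I am confident that this design fits the decision you want to make, and none of these concerns gives me a reason to change it. Go ahead as planned.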